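Dear colleague,

A glance at a nearly empty pellet would persuade you that the beta form of the enzyme CaMKII cannot cluster. Yet the spin that collects alpha clusters simply leaves most beta clusters suspended, probably because they are smaller or looser. Ultracentrifugation brings them down.

Likewise, a vector that switches on fluorescence in neurons, diluted to suit the hippocampus, leaves infected cerebellar Purkinje cells dark. They need far more, probably because cell types differ in how readily the switch trips. Both recipes were fitted to the easier subject.

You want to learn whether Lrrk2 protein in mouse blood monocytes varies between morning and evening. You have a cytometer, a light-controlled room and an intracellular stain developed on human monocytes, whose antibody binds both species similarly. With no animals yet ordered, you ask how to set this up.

Your stain, too, was proven on a favourable subject, and weaker ones can vanish beneath its threshold. Human cells are your alpha clusters and hippocampus. Cultured mouse macrophages have roughly a fifth as much LRRK2, so ordinary mice may read like knockouts, probably through low abundance, flattening any rhythm.

Those fields can turn up the input, whereas you should increase the protein, since another clone may gain nothing. Order the unmutated mouse Lrrk2 BAC line, JAX 012466, which reaches human-like levels from the native promoter. Check separation on spleen, including nontransgenic littermates. Then run knockouts at both times, subtract their medians, and describe any rhythm as measured under overexpression.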